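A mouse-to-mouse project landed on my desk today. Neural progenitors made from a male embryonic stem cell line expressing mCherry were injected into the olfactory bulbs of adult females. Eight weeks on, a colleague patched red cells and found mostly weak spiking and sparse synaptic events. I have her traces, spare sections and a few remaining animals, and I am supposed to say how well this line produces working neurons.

Above all, I need to count donor neurons without relying on mCherry. Transgenes can fall silent during differentiation, so her red cells could be the stragglers in a better-developed graft. I have no direct evidence of that for this line, but I can check.

Since the hosts are female, a Y-chromosome probe will identify donor cells, once I've validated it on the line. I'll select Y-positive, MAP2-positive cells with red hidden, then score each animal's targetable fraction, f. Native fluorescence must be imaged before hybridization and calibrated against live slices. DCX and NeuN staining will help show whether visibility drops with maturity.

If v is the proportion of red neurons that fire well, the overall proportion could be anywhere from f × v to f × v + 1 − f. If that range is wide, I'll patch dim and dark cells, fill them with green dye and verify their origin afterward. They might be just as immature. For now, her findings describe only mCherry-positive cells.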